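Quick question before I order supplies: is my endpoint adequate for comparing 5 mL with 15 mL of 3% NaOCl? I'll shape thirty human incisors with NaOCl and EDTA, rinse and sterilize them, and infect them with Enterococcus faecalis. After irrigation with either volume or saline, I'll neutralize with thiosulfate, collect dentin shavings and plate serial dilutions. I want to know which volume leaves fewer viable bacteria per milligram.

Most people would simply compare log colony counts, and that is right here. Dentin exposed to NaOCl and EDTA causes trouble in LIVE/DEAD confocal imaging, where it fluoresces red without bacteria and can exaggerate killing. You are counting colonies, which dentin fluorescence cannot affect, whatever causes it.

Keep your preparation. Calculate CFU/mg as colonies × dilution factor × suspension volume, divided by plated volume and shaving mass. Compare log counts across the three groups with each tooth as one replicate, and choose the volume that leaves fewer survivors.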